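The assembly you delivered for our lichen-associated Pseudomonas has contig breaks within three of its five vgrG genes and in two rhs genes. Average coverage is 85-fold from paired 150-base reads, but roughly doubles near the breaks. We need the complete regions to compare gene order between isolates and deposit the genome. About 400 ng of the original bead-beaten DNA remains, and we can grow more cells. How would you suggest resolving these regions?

I would grow fresh cells and add Oxford Nanopore long reads. The doubled coverage suggests that near-identical stretches of the vgrG and rhs genes have collapsed in the assembly, so more 150-base reads will not help. Keep the remaining DNA for PCR, as bead beating has probably sheared it.

Start from frozen stock and harvest in late exponential phase, washing the pellet if it is mucoid. Use a gentle high molecular weight extraction with RNase, wide-bore tips and no vortexing. Aim for 2 to 5 µg by Qubit, mostly above 20 kb, with A260/280 near 1.8 and A260/230 of at least 2.0.

Request 50 to 100-fold coverage with a read N50 above 10 kb, and barcode your comparison isolates on the same run. Assemble the long reads with Flye, then polish with the existing reads using Polypolish, which handles repeats cautiously. PacBio HiFi is equally suitable if readily available. Long-range PCR from unique flanks with amplicon sequencing is a fallback, but can produce chimeras between copies.

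Before depositing the genome and both read sets, check that each locus has even coverage and individual reads spanning into unique sequence on both sides. Inspect the annotation downstream of each rhs by hand, because orphan toxin tips and small immunity genes are often missed.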